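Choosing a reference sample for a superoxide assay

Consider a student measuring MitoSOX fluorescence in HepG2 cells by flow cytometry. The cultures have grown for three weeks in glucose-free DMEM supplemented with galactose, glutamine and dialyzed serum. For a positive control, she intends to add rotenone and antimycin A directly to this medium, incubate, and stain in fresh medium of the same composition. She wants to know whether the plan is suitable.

Add the inhibitors to the existing medium as planned. A medium change matters when glycolytic cancer cells spend hours with these drugs while glucose is available. Their signal may then barely rise unless glucose is also withdrawn. These cultures already lack glucose and rely on respiration, so there is nothing to withdraw.

Experience with this control varies among laboratories, so confirm a shift against vehicle. Include a viability dye and use the shortest exposure that clearly raises the live-cell median, because respiring cells can die quickly under these inhibitors.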